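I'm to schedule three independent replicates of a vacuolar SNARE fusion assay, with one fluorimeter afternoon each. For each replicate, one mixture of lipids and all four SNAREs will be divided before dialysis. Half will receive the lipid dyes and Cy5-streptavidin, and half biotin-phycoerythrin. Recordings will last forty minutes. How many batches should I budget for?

Every replicate will be labeled the same way, and error bars are blind to anything held constant. That makes me think of synaptobrevin and syntaxin-1–SNAP-25 liposomes stimulated by synaptotagmin-1 C2AB. Their lipid and content amplitudes can depend strongly on which partner holds which probes, so they need four matched batches per replicate.

For orientation to matter, however, the partners must differ in something besides the probes. Mine come from one mixture and carry the same SNAREs. Exchanging the labels would simply recreate the same two batches under opposite names, leaving no second orientation to test.

I'll budget for six batches, two per replicate, starting each pair from a fresh mixture. Each afternoon will cover one pair, with lipid and content mixing, the usual external streptavidin and the detergent calibrations.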